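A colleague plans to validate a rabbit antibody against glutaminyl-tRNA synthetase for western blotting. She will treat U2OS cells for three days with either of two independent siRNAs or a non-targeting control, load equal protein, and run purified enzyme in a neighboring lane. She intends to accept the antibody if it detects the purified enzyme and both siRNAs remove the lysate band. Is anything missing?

Her conclusion concerns only what the antibody binds. Three days without this enzyme can cost U2OS cells about 70% of their protein synthesis while phospho-eIF2α and REDD1 look normal, so she would need pulse labeling before calling a cellular phenotype independent of translation. She is making no such claim. Recognition of purified enzyme does not depend on how fast cells make protein, and loss of the matching band with two siRNAs ties the lysate signal to that target. She should run the validation as planned, without labeling.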